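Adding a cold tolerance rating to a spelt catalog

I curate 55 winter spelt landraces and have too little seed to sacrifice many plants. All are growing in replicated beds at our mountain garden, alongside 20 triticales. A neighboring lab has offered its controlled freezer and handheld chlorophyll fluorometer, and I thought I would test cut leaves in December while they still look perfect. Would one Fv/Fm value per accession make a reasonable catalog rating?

A December Fv/Fm value would be a shaky rating. Early samples generally reflect survival poorly in bread wheat and triticale, and Fv/Fm is less consistent than the indicators below. Spelt is a close relative, but you should verify the transfer by freezing a few plants from high- and low-rated landraces and watching their regrowth.

**Borrow the equipment for late winter.** This is the change that counts most. Let the beds experience prolonged frost, then find about ten sound leaves per accession, spread over the replicates, before spring growth begins. Choosing healthy leaves does not cancel the benefit of waiting.

**Freeze them slowly.** Bag them with ice and chill them in the dark from 0 to −18 °C. After four hours there, bring them up to 2 °C. Both ramps should run at 1.5 °C per hour.

**Take the readings.** Following 30 minutes of dark adaptation at room temperature, use a saturating flash to obtain Fo, Fm, F300 (300 µs) and FJ (2 ms).

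**Derive the ratings.** Start with φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Multiply φPo by Fo for trapping, and multiply that result by (1 − VJ) for electron transport. Multiply φPo × VJ/Mo by Fo, and separately by Fm, for two reaction-center densities. Larger values suggest greater hardiness.

**Vet the run before publishing.** Using accession means, and keeping species and dates apart, confirm that all four indicators correlate negatively with dissipation, calculated as Fo minus trapping. Any positive sign suggests that you came too early and should sample again. If they pass, they should also correlate positively with (Mo/VJ)(1 − VJ). A failure there hints at excessive winter injury without necessarily spoiling the ratings. Both checks are rules of thumb, so label unconfirmed catalog entries as provisional.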